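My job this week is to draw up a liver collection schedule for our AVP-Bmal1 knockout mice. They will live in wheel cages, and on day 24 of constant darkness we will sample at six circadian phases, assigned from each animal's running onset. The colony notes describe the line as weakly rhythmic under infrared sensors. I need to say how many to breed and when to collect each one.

The whole schedule assumes there will be onsets on day 24. I should expect only a small minority to have them. This genotype generally stays weakly rhythmic in home cages, but its running tends to become arrhythmic 10–20 days into darkness. Counting on wheels to tidy the onsets would be a mistake, and projecting early onsets forward could give meaningless phase labels. Borrowing a robust mutant's period from another assay is much safer than borrowing this line's persistence.

Labs don't all see the same thing, so I'll pilot our colony before setting numbers:

1. Record four dark weeks with wheels and motion sensors, plus a group without wheels.
2. Compare each mouse's first and last ten days by chi-square periodogram, and date any loss on its actogram.
3. Confirm that controls pass both windows and that mutants keep running enough to score.

If onsets vanish, I'll propose earlier collection or a phase marker that the pilot shows is still usable. Simply breeding extra mice and sampling the rhythmic ones would select an unrepresentative subset.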